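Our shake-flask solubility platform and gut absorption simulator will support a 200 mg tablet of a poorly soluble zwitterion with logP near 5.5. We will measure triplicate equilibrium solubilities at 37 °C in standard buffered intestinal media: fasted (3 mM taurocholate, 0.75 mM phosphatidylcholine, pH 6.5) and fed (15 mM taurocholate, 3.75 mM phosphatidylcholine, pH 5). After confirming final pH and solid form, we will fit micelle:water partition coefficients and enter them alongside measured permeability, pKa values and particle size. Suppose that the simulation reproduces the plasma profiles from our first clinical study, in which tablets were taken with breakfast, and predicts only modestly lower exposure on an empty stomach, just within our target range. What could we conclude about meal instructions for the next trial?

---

With a logP near 5.5 and poor aqueous solubility, most dissolved drug will probably sit in micelles, so the fasted prediction depends heavily on what those micelles contain. The pH difference could alter the zwitterion's charge, but measured pKa values and confirmed final pH largely cover that. Conversion to another solid during equilibration is also being checked, and particle size gives the simulator a reasonable basis for dissolution rate.

I am less comfortable with the phosphatidylcholine. It stays intact in the flask, where it swells taurocholate micelles and provides a roomy hydrophobic interior. In the intestine, pancreatic phospholipase A2 cleaves it into lysophosphatidylcholine and fatty acid, which are then absorbed. The micelles surrounding a dissolving tablet therefore change during transit, and a drug that depends on intact phospholipid may be considerably less soluble in them. Both test media have the same four-to-one ratio of bile salt to phospholipid, so the fitted coefficients cannot separate the two contributions. Triplicates would only make the undigested value more precise.

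Does matching the clinical profiles rescue the prediction? After breakfast, extra bile and dietary fat digestion products supply solubilizing capacity that could mask this error, and absorption may be nearly insensitive to solubility. An empty gut has much less reserve. Dissolving 200 mg in roughly 250 mL requires 0.8 mg/mL, probably far above this drug's fasted solubility. In that regime, losing micellar capacity can slow dissolution and delivery to the gut wall, reducing exposure. Because the forecast is only just within range, even a small overestimate would change the decision.

My reading is that the model supports dosing with breakfast but does not establish that meals are optional. I consider fasted underexposure a substantial risk, although its size, and even the direction of the digestion effect, depend on the compound. Keep the instruction to take tablets with a comparable meal in the next trial, and relax it only if a small fed-versus-fasted crossover with the 200 mg tablet shows adequate exposure.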